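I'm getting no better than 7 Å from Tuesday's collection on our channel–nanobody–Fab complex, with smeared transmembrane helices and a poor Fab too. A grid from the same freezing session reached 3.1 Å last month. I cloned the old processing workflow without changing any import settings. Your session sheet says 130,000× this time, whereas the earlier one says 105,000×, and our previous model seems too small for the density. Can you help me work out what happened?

Almost certainly, the cloned workflow imported Tuesday's movies with the old pixel size. Pixels at 130,000× cover less of the specimen than at 105,000×, so the old value makes everything appear roughly 24% too large, which explains why your model seems too small. It also corrupts the CTF fit. The fitted defocus absorbs most of the error at low resolution, but the correction fails at higher resolution, blurring the Fab and channel alike.

To confirm this, compare the pixel size in the import job with the calibrated value for Tuesday's session. It should be near the old value multiplied by 0.81, but use the calibration because nominal magnifications are approximate. You can also fit your model in ChimeraX while reducing the map's voxel size. If it fits at about 80% of the current value, you have your answer.

Then import the movies afresh and rerun motion correction and CTF estimation, since rescaling the final map won't repair it. Check super-resolution or EER sampling, the gain reference and the total dose while you're there. At the same dose per pixel, the dose per square ångström would be about 1.5 times higher. Enlarge the extraction box by about a quarter to cover the same area, for example from 320 to 400 pixels, and discard any templates or masks made from the wrongly scaled map. You can save time by reusing the particle coordinates if the micrograph binning is unchanged, provided they take the new CTF values. Last month's map, resampled and low-pass filtered to 20 Å, makes a good starting reference.

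Try 500 movies first, which should give visibly sharper 2D classes. If the full set still stalls at the correct scale, compare ice thickness and CTF fits with last month's, since grids from one session can differ, and refine beam tilt. The movies themselves are probably fine, so I wouldn't book another collection.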